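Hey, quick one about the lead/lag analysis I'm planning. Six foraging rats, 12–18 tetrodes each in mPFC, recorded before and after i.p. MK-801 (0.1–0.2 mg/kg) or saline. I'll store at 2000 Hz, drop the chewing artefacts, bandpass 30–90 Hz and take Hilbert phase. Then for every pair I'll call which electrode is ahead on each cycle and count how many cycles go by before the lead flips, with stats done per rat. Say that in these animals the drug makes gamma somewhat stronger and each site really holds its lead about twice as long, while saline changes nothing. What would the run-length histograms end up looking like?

I'll follow a lead from the tissue to the histogram. Sampling at 2000 Hz gives about 33 points per 60 Hz cycle, and Hilbert phase can resolve lags smaller than one sample, so the lead survives storage. The broad filter smears it over only a cycle or two. Removing chewing cuts some long runs short, but that matters little if clean stretches last seconds and I don't join across gaps.

Next, phase difference becomes a sign, and noise can flip it. Could weaker saline gamma create the contrast? Phase error scales roughly inversely with amplitude, so a 20–30% amplitude gain trims it by only about a fifth. As a rough illustration, true runs of four and eight cycles, plus 0.1 false flips per cycle, would measure 2.9 and 4.4. Reducing false flips to 0.08 under the drug gives 4.9, whereas that improvement alone would move 2.9 only to 3.0. Amplitude therefore adds a little to a change that is real here. Noise would hide it only if most lags were smaller than the phase error, which is likeliest for close neighbours sharing nearly the same signal.

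I expect right-skewed, roughly geometric histograms, with short runs still commonest. After MK-801, there should be proportionally fewer one- and two-cycle runs, a longer tail and fewer runs overall, with the mean approaching double, probably somewhat less. On a logarithmic count axis, the slope will be shallower, while the saline histograms should overlap before and after injection.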